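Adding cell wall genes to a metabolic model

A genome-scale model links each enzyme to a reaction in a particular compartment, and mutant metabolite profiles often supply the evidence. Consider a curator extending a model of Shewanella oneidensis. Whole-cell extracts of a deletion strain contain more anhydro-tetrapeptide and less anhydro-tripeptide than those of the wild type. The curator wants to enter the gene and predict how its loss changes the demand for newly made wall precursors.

The customary shortcut treats the rising metabolite as substrate and the falling one as product, but turnover fragments also carry the wall's composition. Losing either a cytoplasmic L,D-carboxypeptidase or a periplasmic L,D-transpeptidase can therefore produce this profile.

Before entering a reaction, measure precursors, analyze digested sacculi, and compare both strains with the importer AmpG removed. Choose the carboxypeptidase when UDP-MurNAc-tetrapeptide accumulates, 3-3 cross-links remain, and blocking import erases the anhydro-tetrapeptide difference. Choose the transpeptidase when that precursor stays undetectable, 3-3 links decline, and the difference persists. These criteria are little tested across species, so leave conflicting cases unassigned.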